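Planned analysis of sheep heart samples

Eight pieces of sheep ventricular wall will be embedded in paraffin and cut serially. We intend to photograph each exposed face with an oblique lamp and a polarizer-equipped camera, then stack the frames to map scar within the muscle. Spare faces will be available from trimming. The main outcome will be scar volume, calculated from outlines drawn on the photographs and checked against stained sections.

Each frame combines surface reflection with light from within translucent wax. Brewster-angle imaging favors the surface, but in human neocortex gives weak contrast and stripes; slightly raising the lamp improves contrast, with some stripes persisting. Heart may behave similarly.

On a spare face, we will set lamp and camera opposite each other, 57° from the normal, passing s-polarized light. We will compare this with several lamp positions a few degrees higher, keeping the polarizer. If exact alignment shows scar clearly, we will retain it. Otherwise we will adopt the smallest offset that outlines scar without revealing buried tissue.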